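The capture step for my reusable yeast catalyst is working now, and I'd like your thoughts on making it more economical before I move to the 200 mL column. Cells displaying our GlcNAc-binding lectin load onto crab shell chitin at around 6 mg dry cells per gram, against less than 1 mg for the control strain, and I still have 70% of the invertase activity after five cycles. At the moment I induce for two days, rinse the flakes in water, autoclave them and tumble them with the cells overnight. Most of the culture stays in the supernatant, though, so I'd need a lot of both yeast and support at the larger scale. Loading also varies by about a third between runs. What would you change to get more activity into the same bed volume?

I'd start with smaller, cleaner chitin. Yeast only reach the outer surface, so the leftover cells probably mean that you're saturating its binding sites. Your specificity and reuse are already encouraging.

1. Grind and sieve to about 250 to 500 µm, then decant the fines. This adds area and should reduce variation. Check the flow in a small bed at your intended height.
2. Unless the flakes are already purified, treat with 1 M HCl for an hour at room temperature, rinse, then use 1 M NaOH at 80°C for two hours. Wash to neutrality. This removes mineral and protein that mask the chitin.
3. If your lectin binds non-reducing GlcNAc ends, try exposing more by partial chitinase digestion. The gain on flakes is uncertain, so compare with undigested material, starting with 0.1 to 1 mg/mL Trichoderma chitinase at pH 6 and 25°C for 15, 60 and 240 minutes. Wash well, since released sugars compete.
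4. Offer 10, 20 and 40 mg dry cells per gram, and use the lowest dose that approaches maximum loading. Try the unbound cells on fresh chitin too. If they bind, reuse them, and if they don't, improve display.
5. Compare 24 with 48 hours of induction, and two hours of binding with overnight. Keep the starting density fixed.

Judge each change by invertase activity per mL of packed bed. If activity stops following biomass, or the rate rises with faster recirculation, sucrose transport is limiting and extra cells will add little.

For the 200 mL column, load in batch before packing so that cells don't clog the inlet. If ground flakes compact, chitin beads flow better, though they cost more and may need digestion before an end-binding lectin will hold cells on them.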